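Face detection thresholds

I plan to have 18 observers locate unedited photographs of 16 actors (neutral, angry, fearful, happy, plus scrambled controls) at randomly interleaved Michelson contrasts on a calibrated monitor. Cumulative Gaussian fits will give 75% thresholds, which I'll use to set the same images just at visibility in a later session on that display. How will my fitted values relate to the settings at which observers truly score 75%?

Your fitted values should closely estimate the settings at which observers truly score 75%, with ordinary sampling error and no substantial systematic offset. This assumes the usual fit, with the lower asymptote at your task's chance rate and tested contrasts spanning the threshold.

You might wonder whether Michelson contrast misleads here, since it uses only the brightest and darkest pixels, and photographs matched on it can differ in root-mean-square contrast. That would matter if you wanted to explain why one expression is easier to detect than another. For a given photograph scaled about its mean luminance, however, the two measures rise together and simply label the same physical stimuli differently. You are reusing the same images on the same calibrated display, so a fitted Michelson setting recreates the stimulus you measured.

Use each observer's threshold for each expression directly, keeping exposure duration and viewing conditions the same. A fit pooled across actors should give about 75% correct over that set, with individual photographs falling somewhat above or below it.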